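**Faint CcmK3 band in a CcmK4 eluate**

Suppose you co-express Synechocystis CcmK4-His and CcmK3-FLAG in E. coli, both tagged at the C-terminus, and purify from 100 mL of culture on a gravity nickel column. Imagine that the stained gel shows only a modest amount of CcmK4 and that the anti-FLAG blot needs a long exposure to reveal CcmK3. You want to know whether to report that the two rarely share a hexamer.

The usual response is to load more, expose longer and then report poor mixing, but this leaves the construct's handicap in place. These proteins do co-assemble. Tagging both C-termini lowers bait recovery and weakens the partner band, for reasons that remain unknown.

**Remedy:** Rebuild CcmK4 with an N-terminal His4 tag, and leave FLAG on the C-terminus of CcmK3. Do not move both tags, since two N-terminal tags also give a weakened signal.

**Repeat run:** Grow at 37°C and induce with 0.2 mM IPTG for three to four hours. In parallel, process a culture co-expressing His-tagged and FLAG-tagged CcmK4, and a mixture of cells that expressed the two test proteins separately. Load lysate, soluble fraction and eluate on both the stained gel and the blot.

**Interpretation:** Inspect CcmK4 recovery first, because an eluate without bait cannot answer the question. Expect an intense CcmK3 band, although weaker than the CcmK4/CcmK4 control. With intact bait and no corresponding band from the mixed cells, report co-assembly on the basis of the rebuilt construct.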